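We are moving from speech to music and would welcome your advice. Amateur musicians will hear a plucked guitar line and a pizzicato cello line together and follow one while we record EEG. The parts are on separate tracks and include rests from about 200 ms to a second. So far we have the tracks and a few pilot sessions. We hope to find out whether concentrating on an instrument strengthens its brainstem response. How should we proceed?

The rests need the most care. In speech, gaps of just half a second produce large cortical responses to the sound ending and returning, and attention modulates them. Deconvolution stretches these into a slow displacement on both sides of zero lag, so simply comparing early peaks may credit the brainstem with a cortical effect. The evidence is narrow and comes from speech, so test it in your music as follows.

1. Play each excerpt twice, once with each instrument as the target, and counterbalance the order. Different melodies on one instrument should not be assumed to give equal responses.
2. Find the actual silences in each track, allowing for ringing strings. Average unmasked 1–20 Hz pilot EEG around their starts, grouped by length and attention. Look near 100 ms and after playing resumes to learn which lengths evoke responses.
3. Pass the continuous raw EEG through a causal 30–2000 Hz first-order Butterworth filter. Epoch it and compensate for clock drift.
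4. Set the EEG to zero during those silences in either part, even if the other instrument is sounding. Keep the time axis unchanged and analyze both instruments from this single version. Tally the time masked, since music with many rests could lose appreciable amplitude.
5. Run each track through an auditory nerve model, add the firing rates across characteristic frequencies, and resample to the EEG rate.
6. Obtain followed and unfollowed responses from `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, with the sum and mean taken over trials. X is the model output's spectrum, Y is the masked EEG's, and b is each trial's reciprocal EEG variance, scaled so the weights total one. Delay the waveforms by the model's latency.
7. Display long negative lags with and without masking. Curves that slowly part before zero are contaminated, so compare wave V at 4–9 ms only after they align.

Check for an enhanced cortical negativity around 100 ms as evidence of attention, and use Bayes factors to judge any null result.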